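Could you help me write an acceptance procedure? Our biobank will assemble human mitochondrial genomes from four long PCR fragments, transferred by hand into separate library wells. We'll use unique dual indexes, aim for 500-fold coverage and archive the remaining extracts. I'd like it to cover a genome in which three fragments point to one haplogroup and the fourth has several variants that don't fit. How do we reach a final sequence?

Index hopping is what most people would ask about, but unique dual indexes let you filter out nearly all of it. Look earlier, at the stage where portions of one specimen move independently before being reunited under one label. Several portions can go astray in the same mistake, so being in the majority is no proof of identity, and verifying the minority leaves that majority unexamined.

Your hand transfers are that stage. Usually the fourth fragment will be the misplaced one. If the other three are, however, a repeat of the fourth will agree with itself, and you will release a genome that is roughly three-quarters another donor's, with the wrong haplogroup. Deep coverage would only read the wrong DNA more accurately.

Write the procedure on the basis that the discordant fragment may be the only correct one, and that reproducing it is insufficient. First look for a second lineage explaining its variants, including among your other donors. Then make new PCR products from the archived extract for both sides. Sequence the full fourth fragment with its overlaps, and read distinguishing sites in at least one other, or all three if DNA is plentiful.

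Where the fourth changes to match a freshly confirmed majority, replace all of it. Where it persists and the majority changes, redo the entire genome. Treat its variants as private only if both sides reproduce and fit a single lineage.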